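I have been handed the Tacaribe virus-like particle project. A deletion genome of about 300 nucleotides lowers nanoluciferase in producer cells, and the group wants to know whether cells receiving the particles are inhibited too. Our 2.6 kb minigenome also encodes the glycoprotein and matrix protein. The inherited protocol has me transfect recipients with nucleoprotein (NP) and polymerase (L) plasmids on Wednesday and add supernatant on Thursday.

Wednesday's step worries me. This genome probably competes for scarce NP and L, so supplying more could hide its effect even if less minigenome arrives. My main readout should be untransfected recipients, provided they are bright enough.

First I'll confirm that halving NP and L in producers lowers their signal. At 72 hours I'll split each supernatant between untransfected and supplemented recipients, then read both 72 hours later. Within each set, I'll divide signal with the deletion genome by signal without it. A ratio below one in untransfected cells means carryover, and a ratio near one in their supplemented partners points to masking.

The untransfected control must clearly exceed background from producers lacking L and fall with supernatant dilution. If it is too dim, I'll scale helpers to well area, titrate them, and repeat the dilutions before believing a negative.

I'll also measure both RNAs in particles, although separating reduced delivery from continued competition will require matched minigenome input. Evidence for masking is narrow, so my paired plates are worth the effort.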